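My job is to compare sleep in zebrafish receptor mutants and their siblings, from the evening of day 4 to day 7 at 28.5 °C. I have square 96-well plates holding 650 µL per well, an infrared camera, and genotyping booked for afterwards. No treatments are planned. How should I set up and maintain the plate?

Unfed larvae might worry a colleague, but at this age they can get by on their yolk reserves.

What concerns me is keeping so little liquid warm for so long. Evaporation concentrates whatever is dissolved, and each replacement of water dilutes it abruptly. Open wells would therefore give my fish a daily salt swing, which probably contributes to the weaker behavior reported in refilled plates. I could end up scoring listlessness as sleep.

Since I need no access, I will seal the plate, which these larvae tolerate without evident harm despite my instinct to give them air. I will fill the wells to the rim, dry the rims, and press optical qPCR film around each one. Thresholds get set with the film on, and nothing is opened until the end. Bubbles disrupt tracking, so I will load spare fish and exclude wells with bubbles, checking at the start and again, for leaks too, before I see the genotypes.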